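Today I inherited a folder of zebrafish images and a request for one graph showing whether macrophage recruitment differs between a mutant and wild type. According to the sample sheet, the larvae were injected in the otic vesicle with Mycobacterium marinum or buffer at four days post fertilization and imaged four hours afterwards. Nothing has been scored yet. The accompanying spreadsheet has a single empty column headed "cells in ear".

My instinct is to use the vesicle wall, since it is easy to see. With three-day larvae I could. These were four days old, though, when arriving macrophages enter less readily and build up outside. I would be counting only the fraction that got in, and might flatten a real genotype difference.

So I need three columns: inside, around and total. The total goes on the graph.

How far does "around" extend? I know of no validated distance. I'll plot density outward from the wall for infected and buffer wild types, stop where the lines meet, and commit to that before opening the mutant files. That tissue will also hold residents and cells answering the needle wound, so I'll subtract each genotype's buffer mean from its infected mean.

I can't say how much an interior count would lose, because the evidence is only descriptive. I'll try somewhat tighter and looser boundaries and ask for a few movies spanning hours one to five. If the fields prove too small, I'll request wider images or injections at three days.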